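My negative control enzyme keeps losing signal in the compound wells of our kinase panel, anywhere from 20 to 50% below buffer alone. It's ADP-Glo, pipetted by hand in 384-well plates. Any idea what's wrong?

My first suspect is the solvent, if your compound wells contain DMSO and the buffer wells don't. A few percent can slow an enzyme or reduce the luminescence. Match it in every well, ideally at 1% or less, and normalise to that vehicle control.

If DMSO is already matched, the compounds may be interfering with detection, by inhibiting the luciferase or the ADP conversion step, or by absorbing the light. That's likelier if particular compounds do it reproducibly. Lower their concentration or confirm them with a different readout.

Next comes pipetting, especially if the loss follows rows or order of addition. Use volumes of at least 2 µL from an intermediate dilution, spin after each addition, seal during incubations, and scatter controls across the plate. Let everything reach room temperature, and keep the timings even, with 40 minutes for ATP depletion and 30 to 60 for detection.

Finally, the inhibition could be real. If your control is an active, unrelated kinase, the compounds may hit it or aggregate. Aggregation usually eases with 0.01% Triton X-100. If it's a kinase-dead mutant, it should read near the no-enzyme blank, and anything well above that suggests a contaminating kinase or ATPase, which calls for a cleaner prep.

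One plate should separate these. Run buffer, matched DMSO and a few offending compounds in quadruplicate against three things: the control enzyme, no enzyme, and an enzyme-free mix mimicking 10% conversion of ATP to ADP. A drop with DMSO alone means solvent. A compound-specific drop in the ADP mix means detection interference, while a drop only with enzyme means inhibition. Scattered replicates point to pipetting.

Check the raw counts first, though. If the control sits near background, a 20 to 50% drop may be a trivial part of your assay window, and bright neighbours can inflate the buffer wells through crosstalk. In that case, leave a gap beside them and judge changes against the active kinase signal.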